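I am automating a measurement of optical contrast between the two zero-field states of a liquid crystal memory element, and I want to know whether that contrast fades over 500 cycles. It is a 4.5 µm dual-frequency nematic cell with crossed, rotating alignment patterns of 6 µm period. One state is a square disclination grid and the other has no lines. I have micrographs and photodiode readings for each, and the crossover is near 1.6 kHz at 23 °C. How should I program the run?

Most people would first try erasing with a low-frequency pulse, raising its voltage if necessary. That stands the director upright, but it need not destroy the grid, which can partly return after switch-off. Your contrast would then include a variable amount of leftover grid, easily mistaken for aging. Make each erase pass through crossover, where strong director fluctuations destabilize the lines.

1. Stabilize the temperature and confirm the crossover by finding where the field's aligning action reverses.
2. Write the grid with low-frequency drive followed immediately by drive well above crossover, at roughly 14 to 20 Vrms. Skipping the low-frequency stage produces a diagonal network. Turn off the field and record the settled signal.
3. Begin erasing at 5 kHz and 8 Vrms, and sweep to 1 kHz at constant amplitude over tens of seconds. This step matters most. Watch the early cycles for fluctuations and line breakup, and slow down or add a little voltage if lines survive.
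4. Hold at 500 Hz until the element is mostly vertical and clear of lines, then switch off.
5. Wait for relaxation, record the second signal, and calculate contrast from the pair.
6. Save an image without polarizers, since crossed polarizers can hide fine lines. Occasional boundaries between shifted domains are normal. Flag periodic patches as failed erasures and report those cycles separately.

Dielectric heating scales roughly as frequency times voltage squared and pushes crossover upward. Use no more of either than necessary, and ensure that the sweep still brackets crossover once the element has warmed.

The reset requires the line-free state to have the lowest free energy, and it will not remove lines imposed by anchoring defects. Evidence for it is qualitative, with no established failure rate or optimal speed. Very long low-frequency holds might also work. Verify your sequence over a short series of cycles before committing to all 500.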